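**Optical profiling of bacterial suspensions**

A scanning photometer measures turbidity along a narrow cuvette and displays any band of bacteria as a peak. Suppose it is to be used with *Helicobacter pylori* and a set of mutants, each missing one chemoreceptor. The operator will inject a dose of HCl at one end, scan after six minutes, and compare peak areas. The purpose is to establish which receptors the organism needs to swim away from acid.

Make this assignment from movies of the first seconds at a tiny, sustained acid source, and include combined knockouts. A turbidity peak is still a band measured minutes after a bolus. Cells lacking TlpB form no such band, yet they flee a point source within seconds, so a flat trace would wrongly mark them as acid-blind. The likely reason is that the dose overwhelms the buffer and acidifies the whole vessel before it is read.

A panel of single mutants has a separate weakness. In strain PMSS1, each single receptor knockout escapes, but removing both TlpA and TlpD abolishes escape.

The procedure is as follows.

1. Assemble wild type, nonchemotactic ΔcheW, the single knockouts and double knockouts, including ΔtlpA ΔtlpD.
2. Use motile cultures at OD600 0.3 in Brucella broth with 10% fetal bovine serum, at about pH 6.7. Pipette 270 µl inside a grease ring on a glass-bottom dish held at 37°C.
3. Fill a microinjection needle with 100 mM HCl. Begin at 30 hPa, which delivers about 0.37 picoliters per minute through a Femtotip II.
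4. Record in phase contrast at 30 frames per second, beginning 4–10 seconds before insertion and ending 10–30 seconds after it. Collect three to five movies per strain.
5. Count swimming tracks in six-frame blocks and divide by the pre-insertion count. Responsive cells mostly clear the field in about 10 seconds.
6. Exclude a general steering defect in nonresponders by delivering 50 mM HCl with 5 mM urea in urea-depleted medium. Wild type stops short of the tip. Acid-blind cells that retain TlpB, the urea receptor, approach with no clear zone.

Report the photometer peaks as measurements of band formation. Assign acid escape to the receptor or combination whose removal leaves cells swimming beside the needle while wild type departs.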